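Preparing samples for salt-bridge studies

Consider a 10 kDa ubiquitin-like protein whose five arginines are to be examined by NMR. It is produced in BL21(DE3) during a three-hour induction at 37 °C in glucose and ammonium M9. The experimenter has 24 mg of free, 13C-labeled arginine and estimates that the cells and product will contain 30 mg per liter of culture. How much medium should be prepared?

The apparent answer, 800 mL, would label poorly. Despite feedback inhibition, cells able to synthesize arginine need far more than their biomass implies. Incorporation traces a sigmoid, remaining low up to about 40 mg/L and surpassing 85% at 80–120 mg/L. Concentration must therefore determine volume: 24 mg at 80 mg/L allows 300 mL. Supply the arginine at OD600 0.6, half an hour before induction. Since findings differ among laboratories, confirm enrichment by comparing arginine HSQC peaks with those of unlabeled protein, scaled by the methyl signals.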